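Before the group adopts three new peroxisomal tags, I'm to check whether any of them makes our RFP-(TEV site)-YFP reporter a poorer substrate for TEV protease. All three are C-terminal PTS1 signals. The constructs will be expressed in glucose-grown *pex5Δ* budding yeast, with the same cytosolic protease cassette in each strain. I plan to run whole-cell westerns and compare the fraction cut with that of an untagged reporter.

Is a western enough here? I'd hesitate if I were inferring import speed from protection against the protease. In that competition, fast and slow tags can look equally cut although imaging tells them apart, at least for one reporter on a blot assessed by eye.

But these cells lack Pex5p, the receptor these tags need. Every reporter stays in the cytosol with the protease, so there is no competition with import. My question is simply how much gets cut, which a blot answers directly. Mapping RFP or running a pigment assay for import would add nothing.

I'll harvest independent cultures at matched density, quench by alkaline treatment and boiling, and probe for YFP within the linear detection range. No-protease controls will reveal background breakdown, and I'll use a protease level that leaves some reporter intact so differences can show. For each lane, I'll divide the cleaved signal by the sum of cleaved and full-length signals.

I'm going ahead with the westerns, and I'll pass any tag whose cleaved fraction matches the untagged control within replicate scatter.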